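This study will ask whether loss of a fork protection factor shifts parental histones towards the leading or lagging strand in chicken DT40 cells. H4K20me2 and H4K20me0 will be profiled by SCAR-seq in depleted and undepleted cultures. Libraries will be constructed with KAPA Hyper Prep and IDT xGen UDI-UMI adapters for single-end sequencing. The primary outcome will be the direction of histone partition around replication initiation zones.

Strand orientation will be fixed with an external reference before any chicken profile is interpreted. In mouse stem cell SCAR-seq, this combination of adapters, kit and read layout appears to deliver the complement of the nascent strand. The same behaviour here would reverse the primary outcome without altering its magnitude.

1. The reference will be H4K20me2 from MCM2-2A mouse embryonic stem cells, which has a strong leading-strand bias. It will share the study samples' strand recovery, library construction, sequencing and processing.

2. Reads will be aligned to the appropriate genome under identical strand conventions. F will denote signal mapping to the forward strand and R signal mapping to the reverse strand.

3. The initial score will be (F − R)/(F + R), with no sign adjustment at any stage.

4. The reference will be averaged around mouse initiation zones. Negative values on the left with positive values on the right will confirm the initial formula, which will then be kept.

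5. If the reference shows the opposite arrangement, the first remedy tried will be multiplication by −1, equivalent to scoring mapped reads as (R − F)/(R + F). We expect to need this, but will make it conditional on the reference because it would invert correctly oriented data.

6. Any correction will occur at one documented point and cover only the reference and samples prepared and processed alike. Downstream scripts will be inspected for a second reversal, and the reference will be replotted from the final output.

7. Replicate agreement, symmetry in undepleted cells and opposition between the two marks will be reported as quality measures only, since all survive a global sign change.

8. Any change of workflow will prompt a fresh reference run.

The DT40 profiles will receive leading and lagging labels as soon as the final reference plot reproduces its known bias.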